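Dear colleague,

It is easy to dismiss a labelled neuron as a mistake when it lacks the marker that was supposed to direct the label. Yet in mice making the enzyme Cre from a marker gene, recently silenced neurons can still activate a Cre-dependent label, possibly because the enzyme lingers. A cell can outlast the signal by which we know it, especially when our own intervention turns that signal down.

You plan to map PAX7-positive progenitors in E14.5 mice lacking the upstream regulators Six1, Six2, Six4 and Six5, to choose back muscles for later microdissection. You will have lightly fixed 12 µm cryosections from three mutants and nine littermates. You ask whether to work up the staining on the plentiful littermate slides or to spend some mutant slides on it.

Your intervention, too, sits above the gene that identifies your cells. When expression falls, a stain tuned to normal levels can miss whatever remains. Like those neurons, your progenitors may be present without showing their marker, probably because each makes less PAX7. You would then pass over the very muscles worth dissecting. With no Cre label to reveal them, you need a more sensitive stain.

So spend the mutant slides. In this knockout, citrate retrieval and Triton can show nothing while littermates stain well. What uncovers the small surviving population, for unknown reasons, is acetone at −20°C for 10 minutes, followed by 10 minutes of air-drying before blocking. Try citrate, acetone and both on adjacent mutant sections containing back muscle, each with a no-primary control. Draw your map with whichever gives the clearest specific nuclear signal, and treat the littermates identically.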